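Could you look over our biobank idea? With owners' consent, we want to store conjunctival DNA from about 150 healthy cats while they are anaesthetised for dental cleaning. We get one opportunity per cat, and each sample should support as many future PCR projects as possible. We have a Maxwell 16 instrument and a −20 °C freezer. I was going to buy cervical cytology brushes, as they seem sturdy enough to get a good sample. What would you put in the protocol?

The purchase is the thing to change. Buy small Copan FLOQSwabs, which are soft flocked swabs. In cats like yours, they deliver an average of five to six times the amplifiable host DNA that a cervical brush does, so choosing for sturdiness could forfeit about four fifths of your bank. That figure belongs to this swab, and I would not assume it for every make.

Confirm that the eyes are uninflamed, and sample before dental work starts. Roll the swab over the lower conjunctiva, using the same strokes and contact time for every patient. Put it in a labelled tube without liquid and hold it at −20 °C. Process it with the Maxwell 16 Buccal Swab LEV kit and elute in 50 µL.

Run an albumin qPCR on each eluate and record the Ct before aliquoting, because yields can differ a hundredfold between cats. Describe the collection to users as a host DNA resource, since better detection of infections has not been demonstrated. Order enough swabs for all 150 cats, plus extraction blanks.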